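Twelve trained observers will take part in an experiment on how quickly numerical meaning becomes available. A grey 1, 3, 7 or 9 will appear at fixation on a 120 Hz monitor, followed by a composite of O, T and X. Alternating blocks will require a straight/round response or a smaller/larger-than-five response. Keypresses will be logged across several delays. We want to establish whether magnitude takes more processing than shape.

We will model each digit's visibility before interpreting any task difference. This mask produces more errors on 1 and 7, and shape, which puts them together, typically wins around 30 to 50 ms. Neither pooled calibration nor d′ resolves this. A tendency to guess "straight" when nothing is seen is the leading explanation, although only partly tested.

Observers will also complete present/absent blocks containing 50% blanks. Each task will have 100 trials at onset intervals of 8, 17, 25, 33, 50, 67 and 100 ms.

Individual hit and false-alarm rates will be fitted with accuracy = s + (1−s)g and s = 1−exp(−(interval/α)^β). Here s is the probability of seeing, and g is the probability of a correct guess for that item, set by one guessing rate per task. Each digit's α will hold across tasks, with a separate blank α and one β.

A rival fit will substitute task α values for digit values. An AICc advantage above 10 for digits will mean that a processing difference is unnecessary, though still possible. Any other outcome will be reported as an unexplained gap.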